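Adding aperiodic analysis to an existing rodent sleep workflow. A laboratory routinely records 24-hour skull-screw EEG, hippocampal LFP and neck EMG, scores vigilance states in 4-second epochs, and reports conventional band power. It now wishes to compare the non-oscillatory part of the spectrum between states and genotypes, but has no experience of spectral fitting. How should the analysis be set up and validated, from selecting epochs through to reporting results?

Keep the existing scoring and use specparam (formerly FOOOF) to fit one averaged spectrum per animal, channel and state. Single 4-second epochs are too noisy for dependable fits.

- Select artifact-free epochs within stable bouts, dropping one or two on each side of transitions. Aim for at least five to ten minutes per state, matched for time of day. Separate active from quiet wake, since movement changes theta and muscle contamination.
- Compute a Hann-windowed spectrum for each epoch and average them. Supply linear power, and analyze EEG and LFP separately with consistent references and filters.
- Start at 2–45 Hz, staying clear of filter roll-offs and mains notches. Try peak widths of 1–8 Hz, at most four to six peaks, a minimum height of 0.1 and a threshold of 2.
- Inspect log-log plots from a few animals, blind to genotype. Use the fixed model if the background is straight and the knee model if it bends, as hippocampal LFP often does. Then freeze the settings across states and genotypes, because exponents from different models are not comparable.

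Validate by plotting residuals for each state and group, since a high R² can hide systematic errors. Watch especially for NREM delta being absorbed into the slope and for missed REM theta harmonics. Check that odd and even bouts agree, and that simulated spectra return their known exponents. If delta distorts the fit, try a higher range such as 30–45 Hz, checking that the result does not simply track EMG power. IRASA is a useful second method, although its resampling needs clean bandwidth beyond the fitted range.

Treat the animal as the experimental unit, using a mixed model with genotype, state and their interaction, plus a random animal intercept. Balance sex and recording hardware across genotypes.

Report exponent, offset, any knee frequency and peak parameters alongside conventional band power, with settings, fit errors, exclusions and example fits. Interpret offsets cautiously, because electrode placement and gain also shift them. Before starting, record from each rig with its inputs shorted, since an amplifier's noise floor can masquerade as a flatter exponent.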